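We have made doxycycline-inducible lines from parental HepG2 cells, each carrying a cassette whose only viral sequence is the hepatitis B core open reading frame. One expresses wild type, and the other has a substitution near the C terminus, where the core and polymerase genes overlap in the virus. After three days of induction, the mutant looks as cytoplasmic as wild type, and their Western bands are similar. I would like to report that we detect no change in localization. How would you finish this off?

Your reading is reasonable, and routine replication is what remains. I would hesitate over a cytoplasmic mutant if the cells had also received a generous dose of polymerase plasmid, because polymerase can keep core out of the nucleus and disguise a shift. Here the core reading frame is the only viral sequence present. It shares a stretch with the polymerase gene but cannot encode the complete enzyme, so you have already observed the mutant without polymerase and have no helper dose to reduce.

Induce the two lines side by side on three separate occasions. Include an earlier harvest and a lower doxycycline concentration, because wild type may be more nuclear before much protein has built up. Stain everything with the same antibody, and confirm that expression remains comparable at each setting.

Working blind, assign about 500 stained cells per sample to predominantly nuclear, predominantly cytoplasmic or mixed categories. Fractionation can support the images, although it may miss a small shift. If the lines still track each other, report no detectable localization change under the conditions tested.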